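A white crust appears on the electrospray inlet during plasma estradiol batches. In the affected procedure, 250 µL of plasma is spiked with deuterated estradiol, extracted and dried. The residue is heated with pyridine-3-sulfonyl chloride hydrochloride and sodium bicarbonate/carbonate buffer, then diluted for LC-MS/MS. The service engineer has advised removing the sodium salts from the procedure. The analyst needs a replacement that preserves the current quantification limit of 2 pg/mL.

Most analysts would substitute 4-dimethylaminopyridine (DMAP), the standard nucleophilic catalyst. Expect that to leave only around two-fifths of the product, moving a 2 pg/mL limit to roughly 5 pg/mL if noise stays the same. The penalty with dansyl chloride is smaller, at about a third of the product. Deuterated estradiol keeps the calculated concentrations right, but the peaks still shrink.

Use quinuclidine, which should give buffer-level yields with either reagent. Its greater basicity may help deprotonate the phenol, although the explanation is unsettled. The recommendation has not been widely confirmed, so include the checks below.

1. Dissolve quinuclidine free base in acetonitrile and add it to the dried extract with the sulfonyl chloride. Allow enough for the HCl released and one further equivalent for the reagent's hydrochloride.
2. Heat at 60 °C for 15 minutes initially. This setting is borrowed from dansylation and may need changing.
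3. Try several base concentrations and heating times on replicate spiked plasma extracts. Select conditions beyond which the peak no longer grows.
4. Prepare a carbonate reference containing the same amount of estradiol, since a peak can stop growing while yield is still low. Desalt the reference and test reactions in the same way.
5. Compute 100 × (product area with quinuclidine)/(product area with buffer). Aim for about 100%, using uncorrected areas, because the deuterated standard shares any loss. If you need proof that the reaction is complete, also measure unreacted estradiol.
6. Inject a reaction blank while infusing ready-made derivative after the column. A dip at the derivative's retention time indicates suppression, whereas a weak product peak without a dip points toward poor conversion.
7. Route the early-eluting base to waste and verify the 2 pg/mL limit in plasma.

Reconsider the base whenever the tag changes. With the activated aryl fluoride MPDNP-F, for example, DMAP does work.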